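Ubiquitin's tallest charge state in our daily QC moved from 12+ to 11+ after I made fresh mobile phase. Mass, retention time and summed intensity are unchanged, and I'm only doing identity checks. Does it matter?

No, that doesn't matter for identity checks. Small differences in acid concentration or solvent composition between batches readily move the tallest charge state by one, especially when 11+ and 12+ were already similar in height. With mass, retention time and summed intensity unchanged, you can keep using this mobile phase.

Note the batch change in the QC log, and if your pass criterion relies on the 12+ peak alone, switch it to the summed or deconvolved intensity to avoid false failures.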